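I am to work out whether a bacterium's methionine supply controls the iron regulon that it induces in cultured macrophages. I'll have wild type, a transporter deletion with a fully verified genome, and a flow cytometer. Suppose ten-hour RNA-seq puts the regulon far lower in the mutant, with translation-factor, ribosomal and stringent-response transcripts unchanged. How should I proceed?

A stray mutation in the iron regulator is the obvious worry, but the verified genome disposes of it.

What bothers me is my urge to call the mutant active from a single reading of its contents. Contents reflect past production and loss, and needn't track current supply. In uptake assays, blocking transporters can leave cells with more uridine, possibly by trapping what they already had.

My equivalent is the normal housekeeping profile, which gives only relative abundance. The mutant could have that profile and be incapable of inducing anything. Iron genes would stand out simply because wild type turns them on, and I would invent a methionine signal to explain it.

So I'll begin by asking it to make something unrelated. Both strains get an anhydrotetracycline-inducible fluorescent reporter, tested in culture. Separate macrophage wells get two hours of 300 ng/mL or vehicle, at one hour and at ten. I'll count all bacteria with an independent label, set the threshold on vehicle, and plate in parallel, since dead cells are dark too.

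If wild type fails to respond, I've learned nothing. If viable mutants alone lose an early response, they're quiescent. Only if they still respond at ten hours will I turn to the iron regulator.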